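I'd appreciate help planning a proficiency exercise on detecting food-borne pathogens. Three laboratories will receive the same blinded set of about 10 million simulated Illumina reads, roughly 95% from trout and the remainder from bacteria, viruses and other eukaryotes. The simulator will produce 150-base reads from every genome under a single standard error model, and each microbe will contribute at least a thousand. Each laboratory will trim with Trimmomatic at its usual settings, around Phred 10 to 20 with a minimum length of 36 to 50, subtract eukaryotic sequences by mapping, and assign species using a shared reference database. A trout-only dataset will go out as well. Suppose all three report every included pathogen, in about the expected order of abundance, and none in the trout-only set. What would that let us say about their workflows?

One thing to consider is whether different trimming settings could remove some species preferentially. Here every genome has the same read length and error model, so losses should be nearly even and, at those mild thresholds, probably only a few percent. A microbe with a thousand reads would have to lose nearly all of them to disappear, and small differences could only swap near-ties in abundance. Trimming is therefore no reason to doubt the result.

Eukaryotic subtraction could also remove microbial reads that resemble host sequence or match contaminated assemblies. That would need to be extensive to matter, and recovering every pathogen in about the right order would show that it wasn't.

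You could fairly say that all three workflows detect these pathogens at a thousand or more reads in a trout background, roughly preserve their ranking, and do not call them from trout sequence alone. That is a valid pass for the bioinformatic analysis with this database. The claim applies to these simulated data, so it does not establish detection limits below about 0.01% of reads, or performance with real extraction, library preparation and sequencing biases.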